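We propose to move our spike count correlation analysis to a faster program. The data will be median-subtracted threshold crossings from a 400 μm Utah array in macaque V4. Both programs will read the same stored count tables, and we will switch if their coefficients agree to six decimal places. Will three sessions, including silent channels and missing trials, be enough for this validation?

**Review:** These correlations come from detectors that may share a background, and a common disturbance can register on several at once. On such arrays, this can inflate correlations despite median subtraction and normal waveforms. A claim about neurons would call for checking coincidences and whitening before thresholding, using a covariance estimated without spikes.

To mislead this validation, however, the false events would have to differ between the two programs' inputs. Both read identical tables, so correct programs must agree however the counts arose. Three sessions covering those awkward cases are reasonable. Keep the existing crossings and compare the coefficients pair by pair, as proposed.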